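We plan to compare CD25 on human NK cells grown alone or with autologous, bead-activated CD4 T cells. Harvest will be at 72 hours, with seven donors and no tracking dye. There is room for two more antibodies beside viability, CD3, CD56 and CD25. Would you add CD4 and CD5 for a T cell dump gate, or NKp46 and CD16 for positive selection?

Consider what a dump gate assumes after three days of mixing: that finding a protein means finding the cell it came from. Proteins can persist apart from their source, which then seems more widespread than it is. In fungi, a fluorescent tag can keep a nucleus bright after the transcription factor attached to it has been degraded.

In your wells, T cell protein persists on NK cells. They take up CD3 during contact and also stain dimly for CD4, apparently through transfer. CD5 may behave similarly. A dump gate would remove real NK cells, probably those that received help, and could shrink the CD25 difference.

Choose NKp46 and CD16. Break up conjugates with EDTA and pipetting, gate live singlets tightly, and select CD56+ cells expressing either marker. CD56 alone admits some activated T cells, while insisting on CD16 loses some NK cells. Look at CD3 last, keeping negative and dim events. Set that boundary against T cells in the same well, because an NK-only or fluorescence-minus-one control would place it too low. Confirm this dye-free gate in a pilot with prelabelled NK cells.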